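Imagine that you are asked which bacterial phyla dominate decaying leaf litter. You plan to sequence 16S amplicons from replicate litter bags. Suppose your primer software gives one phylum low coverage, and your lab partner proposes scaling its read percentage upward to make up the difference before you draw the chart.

Notice the word “upward”: your partner has taken the direction from a prediction. Yet in forest soil, a phylum with low predicted coverage can already stand higher in reads than in qPCR. Could that happen in litter? My guess is that it sometimes does. So tally ordinary mismatches as well as weighted penalties, because the tally can match sequencing better. Then measure phylum copies over total bacterial copies by qPCR on your sequenced extracts, and test for both surplus and shortfall against replicate variation. Turn down the scaling and run the qPCR.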